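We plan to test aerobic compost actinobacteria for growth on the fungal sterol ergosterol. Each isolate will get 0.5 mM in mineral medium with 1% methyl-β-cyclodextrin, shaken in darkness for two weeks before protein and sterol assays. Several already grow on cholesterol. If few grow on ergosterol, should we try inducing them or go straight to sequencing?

Best answer: All your isolates meet the substrate in a single formulation, and a fixed recipe can conceal ability in candidates that work best elsewhere. For instance, added magnesium inexplicably helps crude preparations of the enzyme UBIAD1 use short lipid donors while hindering a long one. Your cyclodextrin could be similarly selective, sending you after missing genes in competent isolates.

With cholesterol and testosterone, the right solubilizer depends on the strain–steroid pair, and solubility or success on another steroid won't identify it. I only suspect this for ergosterol, but would vary delivery first. Retest negatives without carrier and with 0.05–0.5% tyloxapol, which isn't interchangeable with cyclodextrin. Check tolerance, include matching steroid-free and uninoculated controls, and look for reproducible net growth with removal in any of the three conditions.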